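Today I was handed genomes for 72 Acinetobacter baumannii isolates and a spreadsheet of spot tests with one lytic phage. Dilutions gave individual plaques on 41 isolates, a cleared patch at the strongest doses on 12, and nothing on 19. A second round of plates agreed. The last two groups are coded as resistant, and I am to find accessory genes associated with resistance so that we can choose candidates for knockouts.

The association can only be as good as its labels, and 31 of mine are unresolved. In this species, a phage can multiply in broth on an isolate whose lawn it leaves untouched or merely clears. Agreement between plates does not help, because both rounds share the bias. I could end up finding genes for behaviour on agar. Capsule production differs between agar and broth, although that explanation is unproven.

The 41 plaquing isolates are settled. For the others, I need to see whether a small phage dose survives repeated dilution.

1. I will choose an isolate with easily counted plaques as the indicator. Every sample gets titred on it, since the test isolate's own lawn could hide progeny.
2. I will dilute each overnight culture 1:100 into 6 ml LB, add phage to about 10^4 PFU/ml, and shake triplicates at 37°C.
3. Alongside, I will run a known host, phage alone for carryover, and each isolate alone for prophages or inhibitors that affect the indicator.
4. I will grow them for three days, transferring 1:100 daily and sampling before each transfer and at the end.
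5. I will filter the samples and spot serial dilutions on the indicator.

Without replication, two transfers leave at most 10^4/100^2, or 1 PFU/ml, while a 5 µl spot detects 200 PFU/ml. Titres that stay detectable and well above carryover, with clean controls, mean "replicates in liquid". Loss of phage while it thrives on the known host means "no infection detected". Late or single-replicate amplification could reflect phage mutants, so I will repeat those from the original stock.

Growth curves would be quicker, but replication can leave OD600 unchanged. I will keep lawn and liquid results in separate columns, then run the association comparing isolates that support replication with those where none was detected.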